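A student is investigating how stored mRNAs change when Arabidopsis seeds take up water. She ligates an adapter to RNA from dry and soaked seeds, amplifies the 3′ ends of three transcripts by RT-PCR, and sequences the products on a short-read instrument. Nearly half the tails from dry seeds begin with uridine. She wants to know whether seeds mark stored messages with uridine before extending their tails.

**1. The usual approach reads a tail's history from a table of bases by position, but that table also reflects library preparation. Why won't more reads solve this?**

Additional reads inherit the same biases. Ligation-PCR can make uridine rival adenosine at the first position while other methods show little enrichment. Preferential recovery of short tails, homopolymer errors and leftover UTR are possible causes, but none is established. Even a pattern that survives stricter filtering may be technical.

**2. What should she do to find out whether the pattern belongs to the seeds?**

She first checks what her primer selects, since several terminal thymidines favor A-ended molecules and prevent a fair count of U-only or U-ended tails. In merged reads, she takes the bases between the genome-verified UTR end and the adapter. At every position, she divides uridines by the number of tails extending that far.

Most importantly, she measures the same transcripts from matching seeds without adapter-anchored, gene-specific PCR. A few dozen junction reads per transcript from ribodepleted RNA-seq can distinguish nearly half from a few percent. Direct RNA sequencing is another option, though isolated uridines may be homopolymer miscalls. Sanger clones check only sequencing and read processing. She then compares occurrence, frequency and position of non-A bases separately, giving counts for each transcript and method.

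**3. What may she conclude?**

She may interpret whatever the methods agree on. Confirmed junction uridine justifies inspecting single reads for uridine followed by adenosine, and only then proposing an order. Untested or unreplicated uridine must be reported as an amplicon observation that could be technical, with no marking mechanism attached. The evidence for this bias is narrow and offers no correction factor for seeds. She assesses tail extension separately, checking trends between samples processed together against a gel, because sequencing tends to understate length.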